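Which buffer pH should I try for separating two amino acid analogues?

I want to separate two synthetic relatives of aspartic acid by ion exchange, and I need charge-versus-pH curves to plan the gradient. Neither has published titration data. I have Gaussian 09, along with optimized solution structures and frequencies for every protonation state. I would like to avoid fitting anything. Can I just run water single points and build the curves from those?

Your curves will be displaced by whatever error is in the pKa values, and the familiar IEF-PCM with UAKS radii can overshoot by around two units. Solvent models differ in handling electron density outside the cavity, which is especially relevant to your anions.

Use the older D-PCM with its escaped-charge correction switched on. Request `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the extra PCM block. Expect about half a unit to one unit less error. Dropping the compensation forfeits that benefit, so look for it in the log, along with cavitation, dispersion and repulsion terms. Resist upgrading the basis.

Calculate water and hydronium the same way, include thermal corrections, and convert each HA + H2O → A⁻ + H3O⁺ free energy using pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all at 1 M). Successive deprotonated-to-protonated population ratios are 10^(pH − pKa). Normalize the populations and plot their mean charge.

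Start with a broad gradient around the largest charge difference, since side chains can still miss by about three units. This approach is not widely validated, so try aspartic acid itself first.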